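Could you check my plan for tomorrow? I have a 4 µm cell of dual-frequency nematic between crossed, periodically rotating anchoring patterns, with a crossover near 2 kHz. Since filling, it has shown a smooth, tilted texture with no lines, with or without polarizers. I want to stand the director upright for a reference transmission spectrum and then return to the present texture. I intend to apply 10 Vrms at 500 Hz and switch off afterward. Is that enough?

Yes, go ahead with the direct drive. At 500 Hz the dielectric anisotropy is positive, so the field will turn the bulk director toward the vertical.

Low-frequency drive becomes unreliable when a cell starts with a metastable disclination network. An energy barrier separates that network from the line-free texture, and parts of it can return after switch-off. Such a cell needs a downward sweep through the crossover to break up the lines first. Yours has no lines even with the polarizers removed, so there is no network to disrupt.

Photograph the starting texture and note the temperature. Apply 10 Vrms at 500 Hz, wait for the transmission to settle, and record your spectrum. Expect a little residual birefringence, because thin layers beside the plates still follow the anchoring. Then switch off, let the cell relax, and compare it with your photograph.

Keep the temperature steady, since cooling lowers the crossover toward your drive frequency. You can repeat the spectrum with the same settings.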